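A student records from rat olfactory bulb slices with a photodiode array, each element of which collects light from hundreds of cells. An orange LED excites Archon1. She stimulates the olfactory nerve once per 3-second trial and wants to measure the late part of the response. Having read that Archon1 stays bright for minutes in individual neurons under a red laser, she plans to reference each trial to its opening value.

**Does her reading justify that reference?**

No. Single-cell laser photostability does not predict drift in weakly excited tissue, where each diode also collects background fluorescence that may fade.

**What should she expect?**

She should allow for several percent of loss per trial, possibly more than with ArcLightD or chi-VSFP. Evidence is limited, so she must measure it.

**How should she proceed?**

She should record matched unstimulated trials, calculate 100 × (F_start − F_end) / F_start before filtering, and use (stimulated − unstimulated) / resting fluorescence. This correction should flatten an independent unstimulated trial.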